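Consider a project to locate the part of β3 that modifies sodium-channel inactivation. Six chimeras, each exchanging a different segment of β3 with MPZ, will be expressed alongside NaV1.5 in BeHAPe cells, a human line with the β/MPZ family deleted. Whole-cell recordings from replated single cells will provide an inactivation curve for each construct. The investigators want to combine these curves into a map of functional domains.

A hurried map could mark a domain as essential merely because its chimera gave no usable recordings, when the cells had been spoiled during preparation. BeHAPe cells resuspended in fresh medium develop membrane blebs and become unfit for patch clamp. This can happen even when they express a β/MPZ construct, and a failed seal says nothing about that construct's effect on gating.

The same cells keep a smooth outline in conditioned medium. To produce it, maintain a BeHAPe culture in IMDM with 10% fetal calf serum for seven days after it reaches confluence. Harvest the liquid, clear it through a 0.22 µm filter, and store it at 4 °C. Use it for every wash, resuspension and replating, for controls and chimeras alike. Disperse the cells gently and inspect their membranes before attempting seals.

Recordings will still accumulate slowly, which matters with six constructs. The investigators should begin the medium well over a week before recording, take the most informative chimeras first, and assign domains only from cells that sealed properly.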